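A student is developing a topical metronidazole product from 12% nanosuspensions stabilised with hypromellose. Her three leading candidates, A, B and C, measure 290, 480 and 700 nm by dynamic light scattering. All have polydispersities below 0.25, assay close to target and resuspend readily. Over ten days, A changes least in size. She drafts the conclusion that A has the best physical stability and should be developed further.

**Question 1. Do her measurements justify that conclusion?**

They do not. Light scattering reports on the dominant nanoparticles after dilution, so a minority of micron-long needles can sink or go unsampled. Easy resuspension speaks to caking, assay ignores crystal size, and adding zeta potential would only address aggregation. A could even be at greatest risk. In S/S₀ = exp(2γV/rRT), solubility S exceeds its bulk value S₀ increasingly as radius r shrinks, for a given interfacial energy γ, molar volume V and temperature T. Fines therefore dissolve and feed large crystals, and heat hastens this. For now she can write only that mean size changed little and crystal growth was not assessed.

**Question 2. What must she do before choosing?**

She must use a light microscope. She should redisperse new batches, keep the undiluted mounts from drying, and photograph equal numbers of fields at 200× and 500×. A batch showing needles longer than 2 µm is logged as an initial failure and does not enter the storage analysis. The rest are sealed, kept for ten days at room temperature and at 40 °C, and scored again. Accompanying size measurements need a drug-saturated diluent filtered at 0.1 µm.

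Needles mean rejection, however good the size data. Her choice among the passing batches needs confirming in independent preparations and the finished vehicle. If none passes, she should try milder milling and more polymer, perhaps about 3% hypromellose, though that figure has little evidence behind it.

**Question 3. Can she identify a safe particle size?**

Three batches are too few. With ample passes and failures, she could fit ln[p/(1−p)] = a + bd separately for each condition, where p is needle probability and d is starting diameter. She would quote the midpoint, −a/b, with its uncertainty, and a negative b would implicate finer particles. Even that only flags risk. Each batch still needs inspecting, and passing proves neither shelf life nor stability in a gel.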